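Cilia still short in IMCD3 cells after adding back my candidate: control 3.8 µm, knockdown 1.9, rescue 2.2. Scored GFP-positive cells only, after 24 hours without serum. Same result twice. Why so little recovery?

My first suspicion is that the knockdown is also silencing your rescue construct, unless you've made it resistant or are targeting a UTR it lacks. You've recovered only about 16% of the lost length, and GFP doesn't prove the protein is there, especially if it's expressed separately. Blot for the construct in control and knockdown cells. If it drops, add four to six silent changes at the target site.

If it's well expressed, I'd consider these in order. A GFP fusion may block function or ciliary targeting, so check localisation alongside Arl13b and gamma-tubulin, and try the other terminus or untagged protein with IRES-GFP. Too much protein can itself shorten cilia, so express it in control cells, and try a quarter of the DNA or a weaker promoter. Recovery may also need longer, so allow 24 hours of expression before starvation and score at both 24 and 48 hours.

The quickest clue is in your existing images. Plot cilium length against GFP intensity per cell. Rescue only in dim cells suggests overexpression, while rescue only in bright ones suggests too little protein.

If a resistant, untagged construct still fails at modest levels, check the isoform. If your candidate has an obligate partner, as many IFT proteins do, there may be too little of it to keep the added protein soluble, so check solubility and compare adding both with adding each alone. Otherwise, suspect an off-target effect. Test a second independent knockdown or a CRISPR knockout, measuring about 100 cilia per condition blind, with GFP-only controls.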